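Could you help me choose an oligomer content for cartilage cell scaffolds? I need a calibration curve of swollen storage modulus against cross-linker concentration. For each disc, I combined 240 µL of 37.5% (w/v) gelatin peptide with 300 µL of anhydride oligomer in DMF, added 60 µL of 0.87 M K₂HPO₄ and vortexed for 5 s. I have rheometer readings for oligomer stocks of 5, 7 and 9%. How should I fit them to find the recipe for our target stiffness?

Recast the discs before fitting anything. Concentrated K₂HPO₄ forms a precipitate on meeting gelatin peptide, and in your procedure the oligomer is reacting while that solid redissolves. This risks soft, uneven discs, so your curve could lead you to use more cross-linker than you need.

1. Combine the 240 µL of peptide and 60 µL of phosphate on their own. Expect cloudiness, and keep the full dose, since the base keeps the amines reactive.
2. Mix thoroughly for at least 30 s, carrying on until no haze remains. This is the step that matters most.
3. Add the 300 µL of oligomer last, start a timer, vortex for 5 s and cast promptly.
4. Establish the curing time with a rheometer time sweep, then cure and wash all discs alike.
5. Plot swollen modulus against final oligomer content (2.5, 3.5 and 4.5%), using independent casts. Interpolate within that range and verify your chosen recipe with a fresh batch.

Evidence on mixing is limited, and the risk from adding phosphate last is inferred from the mechanism. Include controls made with N-methyl-piperidin-3-ol, which should have broadly similar stiffness.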